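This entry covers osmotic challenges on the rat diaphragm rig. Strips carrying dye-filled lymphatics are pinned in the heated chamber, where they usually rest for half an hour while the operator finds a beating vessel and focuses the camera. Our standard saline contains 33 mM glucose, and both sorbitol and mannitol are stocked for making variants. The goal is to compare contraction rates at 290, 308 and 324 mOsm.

That half-hour rest exceeds the roughly 20 minutes for which these vessels beat reliably in mannitol, so it must take place in glucose-only saline.

1. Compare rates at 33 and about 5 mM glucose, and rest strips at a non-suppressive level. High glucose inhibits some lymphatics.

2. Leave sorbitol on the shelf. It can halve the rate at constant osmolarity, and baseline correction cannot remove an effect that changes with dose.

3. Prepare 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose at pH 7.4. Add 1, 16.5 or 33 mM mannitol for the three targets and check by osmometer. Lower glucose requires separate validation.

4. Confirm your time limit by following 5 glucose-only minutes with 20 in the 308 mOsm mixture, alongside unswitched strips, because mannitol recordings eventually become inconsistent.

5. For experiments, record 5 minutes at 308 mOsm, then one challenge for up to 15, to stay within that limit.

6. Score every minute against baseline and time-matched mannitol controls, since early and late responses can have opposite signs.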